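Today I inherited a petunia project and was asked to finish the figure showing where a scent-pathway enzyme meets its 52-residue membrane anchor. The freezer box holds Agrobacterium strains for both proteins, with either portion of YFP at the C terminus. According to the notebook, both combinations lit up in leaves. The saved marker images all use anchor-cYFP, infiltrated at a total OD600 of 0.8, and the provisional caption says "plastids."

If I simply polished that caption, I could omit an entire organelle, or name one that the complex reaches only when overproduced. The anchor weighs around 6 kDa, less than either fragment. Presumably cYFP was chosen for being smaller, but it could still sit in the way of a targeting signal. The notebook tells me that the reciprocal combination fluoresces, without telling me where.

My first job is therefore to infiltrate both combinations with each of our plastid, mitochondrial and peroxisomal markers. I will include negative and single-color controls and keep the scores separate through three experiments.

That inoculum also bothers me. I will drop to 0.3 in total, image living leaves on day three, and vary the density to see which locations persist.

Both existing anchor fusions occupy the same end, so even agreement would leave a gap. I need N-terminal versions too.

I cannot predict whether anything will shift. If it does, the figure will show each configuration, and I will ask about immunolocalizing the untagged anchor.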